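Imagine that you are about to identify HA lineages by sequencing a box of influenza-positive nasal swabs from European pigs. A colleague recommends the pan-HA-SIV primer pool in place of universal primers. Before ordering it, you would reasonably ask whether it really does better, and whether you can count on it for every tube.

Yes, it does better than a universal set that is known to fail on most such swabs, even the strong positives. And yes, it recovers all four lineages: avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. Each has its own pair in the pool.

You will not get every tube, though. About a third of the failures remain, including most swabs above matrix Cq 30 and the odd strong one.

Remember that the primers and programme go together. You need 5 pmol of each primer in a 25 µL one-step reaction with SuperScript III and Platinum Taq. Start with 30 minutes at 48°C and two at 94°C. Do 45 cycles of 94°C, 55°C and 68°C for 30, 30 and 40 seconds respectively, then two minutes at 68°C.

Our knowledge comes from viruses circulating in 2015–2016. With later viruses or a different universal set, compare both methods on about eight swabs below Cq 28 spanning your lineages. For the box in front of you, order the pool and make it your default.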